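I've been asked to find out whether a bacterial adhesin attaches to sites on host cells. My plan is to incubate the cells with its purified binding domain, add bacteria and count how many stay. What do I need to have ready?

I need a way to interpret unchanged counts. On healthy corneocytes, FnBPB's own domain fails to detectably block at least one ClfB-free S. aureus strain that really does adhere through FnBPB. The domain of ClfB, which shares a ligand, succeeds. My system might behave similarly, so a failed block would settle nothing.

I'll compare untreated cells with my domain, a ligand-sharing domain from an adhesin my bacteria lack, and a nonbinding control, each at 6 µM. If the control is inert, I'll keep mine if it inhibits without clumps, and otherwise use the alternative, provided it inhibits.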